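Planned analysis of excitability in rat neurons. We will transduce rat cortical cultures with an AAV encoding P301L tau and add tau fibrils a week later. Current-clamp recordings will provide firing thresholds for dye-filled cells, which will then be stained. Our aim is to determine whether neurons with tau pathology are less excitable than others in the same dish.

The natural first choice is to extract, stain with AT8 and call negative neighbours healthy. In P301S transgenic neurons, however, extraction can conceal widespread seed-induced staining. Evidence is limited and mixed, so we will first stain seeded and unseeded transduced cultures unextracted. If AT8 distinguishes them, we will classify without extraction, scoring early pathology separately. Viral overexpression may instead make both bright, in which case we will score only inclusion status, blind, using MC1, pFTAA or extraction. Either way, we will check neighbours' excitability against unseeded transduced neurons.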